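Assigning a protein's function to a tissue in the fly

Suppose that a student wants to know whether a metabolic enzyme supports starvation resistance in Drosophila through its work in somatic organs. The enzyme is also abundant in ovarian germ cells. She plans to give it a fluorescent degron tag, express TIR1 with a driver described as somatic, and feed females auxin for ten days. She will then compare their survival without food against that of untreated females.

Survival differences arise from enzyme loss wherever it occurs, regardless of a driver's description. In C. elegans, the nominally somatic eft-3p::TIR1 can also deplete germline targets during extended treatment, though laboratories report differing results. Whether a fly driver does likewise must be checked. Dissect ovaries on day ten and compare germ-cell fluorescence among treated females, untreated females and tagged females lacking TIR1. Verify depletion in somatic organs too. Accept a somatic site if germ cells retain the enzyme. If they do not, seek a driver or briefer feeding that reproduces the phenotype and measurably preserves it.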